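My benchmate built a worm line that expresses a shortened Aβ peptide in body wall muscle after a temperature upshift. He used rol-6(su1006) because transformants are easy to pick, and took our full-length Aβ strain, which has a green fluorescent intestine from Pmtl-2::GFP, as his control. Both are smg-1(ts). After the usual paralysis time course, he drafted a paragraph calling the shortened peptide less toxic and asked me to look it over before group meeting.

The claim is premature, because his strains differ in marker as well as peptide. One might suppose that rolling handicaps a worm and makes any delay more convincing. In this assay the bias runs the other way: Rollers paralyze later than intestinal GFP strains with the same construct. His line would be expected to look protected even if the truncation did nothing, and more plates would not resolve that.

I would ask him to repeat the time course beside a full-length Aβ strain that also carries rol-6(su1006) and the same smg-1 allele. For each of at least three runs, he should plot the fraction not paralyzed, find where each curve crosses one half, and subtract the reference time from the test time. An immunoblot about a day after upshift should check whether his line simply makes less peptide.

The marker effect rests on a handful of strains and has no established cause, so he cannot just deduct a few hours. Seeing protection again with both peptides in GFP-marked lines would strengthen his case.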